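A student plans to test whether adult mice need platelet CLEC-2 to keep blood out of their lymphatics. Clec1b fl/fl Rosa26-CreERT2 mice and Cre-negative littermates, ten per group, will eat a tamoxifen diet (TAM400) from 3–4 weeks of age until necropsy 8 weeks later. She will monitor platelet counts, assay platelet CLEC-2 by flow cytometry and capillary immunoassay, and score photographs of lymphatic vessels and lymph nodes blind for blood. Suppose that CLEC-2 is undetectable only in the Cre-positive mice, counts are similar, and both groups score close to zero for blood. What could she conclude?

The obvious reading is that, once the blood and lymphatic systems have separated during development, healthy mice can keep them apart without normal levels of platelet CLEC-2.

That reading would be undone if deletion were so slow or incomplete that working platelets kept protecting the lymphatics. However, mouse platelets live only about five days, so CLEC-2 should largely disappear within the first few weeks, leaving several more for blood to accumulate. Continuous tamoxifen keeps acting on cells that initially escaped recombination. Flow cytometry would reveal an appreciable population of positive platelets, and the immunoassay independently checks total protein. A trace below both detection limits is possible, but there is no positive reason to think it explains the result. Both groups also share the diet and have similar platelet counts.

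The straightforward reading therefore holds. She can conclude that removing detectable platelet CLEC-2 after weaning does not cause visible blood filling of lymphatic vessels or nodes over this period, so the receptor appears dispensable for maintaining separation in unchallenged adults.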